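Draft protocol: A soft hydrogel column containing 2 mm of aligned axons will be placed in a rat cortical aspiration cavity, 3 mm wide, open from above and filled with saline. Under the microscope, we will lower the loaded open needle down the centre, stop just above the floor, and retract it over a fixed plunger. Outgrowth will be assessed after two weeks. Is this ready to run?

Comments: A fragile load advancing behind an open tip raises the question of what might get in. When such a needle penetrates brain, tissue can enter the bore and compact the graft against the plunger, which is why deep implants call for a sealed sheath torn open at depth.

That requires tissue in the needle's path. Yours crosses only saline, which is free to flow aside, and stops short of the floor. Run it as drafted.

1. Load the column with its deep end nearest the tip.
2. Lower the open needle to the planned position.
3. Hold the plunger stationary and retract the needle.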